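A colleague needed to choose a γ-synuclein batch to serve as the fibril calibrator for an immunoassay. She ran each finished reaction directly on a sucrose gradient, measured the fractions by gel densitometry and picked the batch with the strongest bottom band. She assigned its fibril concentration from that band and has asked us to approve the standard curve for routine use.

Reading fibril content off the bottom band is the usual instinct, but dense oligomers can land there too, overstating the calibrator and biasing every result. Before approval, centrifuge each batch in sucrose-free buffer for 30 minutes at 100,000g, which leaves such oligomers in solution. Assign fibril concentration as total minus supernatant concentration. Only then use the gradient, loading the supernatant and counting protein below the monomer control as oligomer. Evidence beyond one variant is limited, so check by microscopy that the fibrils are confined to the pellet. Then choose the batch again.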